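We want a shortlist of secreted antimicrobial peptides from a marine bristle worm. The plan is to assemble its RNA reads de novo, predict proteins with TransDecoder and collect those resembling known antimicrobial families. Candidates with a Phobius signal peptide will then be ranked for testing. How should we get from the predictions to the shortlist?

Begin with where the sequences come from. An assembly supplies transcripts, TransDecoder infers where translation starts, and Phobius judges the resulting N-terminus. Signal peptides and membrane helices both have hydrophobic cores, and in ribbon worm toxin candidates Phobius sometimes reports an early helix where a signal peptide is expected. The start may lie too far upstream, pushing a signal peptide inward, or the helix may be a real anchor.

Any bristle worm candidate with that call would vanish before ranking. If surplus residues are responsible, removing them should expose the signal peptide, which suggests the procedure.

Before filtering, set aside candidates with an early helix and no signal peptide. In each, find the methionine closest to the helix, delete everything before it, record the change and rerun Phobius. Since this is a different animal, align a sample of those whose call changes with curated homologs, looking for secreted proteins that begin near the new start.

If that pattern holds, rank the candidates that gained a signal peptide as putatively secreted, together with the first-pass positives.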